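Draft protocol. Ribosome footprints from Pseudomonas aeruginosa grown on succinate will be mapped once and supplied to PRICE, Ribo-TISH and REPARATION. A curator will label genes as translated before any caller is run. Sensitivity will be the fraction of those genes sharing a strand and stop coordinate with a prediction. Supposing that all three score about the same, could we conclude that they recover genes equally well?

Comments. One might fear that the predictions will sway the curator, but the labels are fixed beforehand. The weaker point is that an extended object is being identified by a single landmark. Anything that carries the landmark passes, whatever its size, so methods with very different outputs can tie.

The landmark here is the stop, which an in-frame ORF of twenty codons shares with the long gene around it. On bacterial data, PRICE often reports such fragments and Ribo-TISH mostly does, whereas REPARATION generally gives full-length ORFs. A tie would therefore flatter the first two. It would show that they reach similar numbers of stops, and could lead you to treat unequal tools as interchangeable.

A shared stop cannot establish gene recovery, so amend the scoring:

1. Require one same-strand prediction to cover at least 70% of the coding region, and the coding region to cover at least 70% of that prediction.
2. Keep the shared stop as an additional check on frame.
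3. Repeat at 1% and 90% reciprocal overlap, and report all three, with the conventional 70% as the main result.
4. Wherever sensitivity drops steeply, inspect genes passing only at 1% for nested fragments or overlapping neighbours.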